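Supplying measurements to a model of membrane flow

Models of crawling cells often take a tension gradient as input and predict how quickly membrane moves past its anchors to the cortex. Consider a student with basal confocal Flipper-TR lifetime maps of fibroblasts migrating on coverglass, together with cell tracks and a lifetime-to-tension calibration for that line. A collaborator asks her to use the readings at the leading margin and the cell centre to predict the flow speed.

Lifetime is elevated within 1–2 µm of a cell's outline on glass, even with actin arrested, apparently because unattached membrane there reads about 0.25 ns higher. This offset rivals the entire protrusion gradient, so using the margin could roughly double the predicted flow. Instead, omit the depth over which retracting edges settle to baseline, initially 2–3 µm. Regress front lifetime on distance from there to 10–12 µm, and convert that slope with the calibration. These bounds are approximate, so check that omitting another micrometre barely changes the prediction.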